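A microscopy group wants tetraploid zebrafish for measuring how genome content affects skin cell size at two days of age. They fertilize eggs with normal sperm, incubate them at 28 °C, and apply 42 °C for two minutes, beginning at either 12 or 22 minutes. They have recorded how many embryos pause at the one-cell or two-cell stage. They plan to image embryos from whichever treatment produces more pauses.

A quick choice from these counts could fill the imaging dishes with injured embryos, whose defects would then be blamed on ploidy.

Question 1. Why do the pauses not identify the better treatment?

Answer. A pause reflects blocked centrosome duplication while DNA replication carries on. Neither its frequency nor the cleavage affected tells you how well the embryo endured heating. Expect around two thirds of even cleanly stalled embryos to be malformed or dead the next day. Health depends on the stage heated, for reasons still unknown.

Question 2. When should the group apply heat?

Answer. They should begin near 18 minutes, in the interval of about two minutes when fusion is ending and prophase has yet to start. Their early pulse catches converging pronuclei, and their late pulse catches the onset of mitosis. Both stages are sensitive, so interpolating between them hides the peak. A weaker tolerant period comes near 24 minutes. The evidence for lasting benefit is slim, which makes a local check worthwhile.

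Question 3. How should they carry out that check?

Answer. First, they should synchronize fertilization in vitro and maintain 28 °C. They should fix unheated embryos every second minute from 10 through 30, and stain DNA, α-tubulin and γ-tubulin to time the end of fusion. Next, using mesh-bottomed tubes for rapid transfers, they should heat sibling batches every second minute from 12 through 24, repeating over several clutches.

At 35–45 and again at 50–60 minutes, they should retain embryos trailing controls by one division, accepting both kinds of pause and removing those with uneven cleavage or cell-free patches. They should compare morphology at one day and confirm 100 chromosomes in spreads. Usable yield is the fraction pausing cleanly times the fraction of those looking normal, with all denominators recorded. Swim bladders are no guide here, because tetraploids die by about day five whatever the timing.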